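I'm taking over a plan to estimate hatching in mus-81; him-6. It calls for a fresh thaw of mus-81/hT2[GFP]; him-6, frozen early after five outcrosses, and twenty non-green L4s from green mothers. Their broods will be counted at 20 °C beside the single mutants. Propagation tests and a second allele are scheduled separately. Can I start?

These homozygotes have balanced mothers, and a balancer can colour a viability estimate after it has segregated away. For this genotype the trouble arises when him-6 is kept over nT1, which gives no viable progeny, for reasons still unknown.

My stock has the chromosome I mutation over hT2. That is the recommended route for this double mutant, with an estimate backed by propagation and a second allele, so I have nothing to rebuild.

I'll start as written, dividing hatched eggs by total eggs for the first-generation homozygotes. I expect about 15–20%. Compared with roughly 36% from multiplying the single-mutant viabilities, that would mean a synthetic reduction that falls short of complete lethality.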